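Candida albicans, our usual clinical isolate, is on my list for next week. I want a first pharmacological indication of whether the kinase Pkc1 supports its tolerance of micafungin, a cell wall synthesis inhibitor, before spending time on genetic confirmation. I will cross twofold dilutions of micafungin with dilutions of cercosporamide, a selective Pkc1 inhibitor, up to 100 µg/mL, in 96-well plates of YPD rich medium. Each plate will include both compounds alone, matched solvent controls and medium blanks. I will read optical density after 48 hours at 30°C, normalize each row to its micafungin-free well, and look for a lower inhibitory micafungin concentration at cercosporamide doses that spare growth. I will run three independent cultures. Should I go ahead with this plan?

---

Cercosporamide is antifungal in its own right, because Pkc1 supports ordinary wall maintenance as well as the response to damage. Your highest doses could therefore reduce growth regardless of micafungin. However, if a dose alone leaves 80% of growth and a micafungin dose leaves 50%, independent action predicts 40%, which returns to 50% when you normalize the row. Simple combined toxicity would not shift the curve. That division becomes noisy when little growth remains, but you are interpreting only doses that spare growth.

The solvent can also stress membranes, and a colored aromatic compound at 100 µg/mL could add absorbance or scatter light if it precipitates. Your matched solvent controls cover the first possibility. The second would add a similar background across a row, making inhibition look less complete, so it is unlikely to create false sensitization. Substantial precipitation should also be apparent in the wells containing cercosporamide alone.

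Micafungin, for its part, can make cells swell and clump, which loosens the relationship between optical density and cell number. That could blur small differences, but it should rarely make a well-grown culture look clear. YPD at 30°C favors yeast growth over hyphae, and full dilution series from three cultures will show whether the endpoint moves reproducibly. Reading at 48 hours also gives tolerant cells time to produce the residual growth that you hope to suppress.

Finally, cercosporamide inhibits some other kinases, including mammalian Mnk kinases, so a second fungal target cannot be excluded at high doses. This would matter if the plates were your final evidence for Pkc1. You want only a first indication, for which its established potency against fungal Pkc1 is sufficient, and your genetic follow-up will test the attribution.

I am fairly confident that none of these risks would mislead you about whether the genetic work is worth starting. The controls and analysis suit the question you are asking, so go ahead next week as planned.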